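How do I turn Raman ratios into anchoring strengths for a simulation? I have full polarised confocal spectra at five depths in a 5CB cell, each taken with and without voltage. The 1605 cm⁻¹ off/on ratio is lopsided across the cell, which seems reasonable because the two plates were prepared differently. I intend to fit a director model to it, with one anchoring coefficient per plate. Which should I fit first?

Correct the profile before fitting either, or your coefficients will absorb an optical effect. Voltage changes the refractive index and thus the focal volume, altering the collected signal by a different amount at each depth. That may be most of your asymmetry.

From each spectrum, extract S at 1605 cm⁻¹ and N at 625 cm⁻¹, a 5CB band insensitive to polarisation. Fit R = (S_off/N_off)/(S_on/N_on), including the noise in N and averaging your model over the focal depth. If R is symmetric within error, these ratios give no grounds for two different coefficients.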